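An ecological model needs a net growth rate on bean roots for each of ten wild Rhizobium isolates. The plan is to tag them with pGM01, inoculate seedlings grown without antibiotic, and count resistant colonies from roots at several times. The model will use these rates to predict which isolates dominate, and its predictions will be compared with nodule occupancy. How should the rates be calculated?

The usual estimate is the slope of log colony count against time, but this confounds growth with plasmid retention. Some wild isolates lose pGM01 when unselected.

Let N be the population and f the fraction still carrying the plasmid. Selective plates measure C = fN. Taking logarithms at two times separated by t gives the net rate:

r = [ln(C₂/C₁) − ln(f₂/f₁)]/t.

The usual slope omits the second term, so it underestimates r whenever f falls. If f halves, it misses one whole doubling. An isolate with low counts but many nodules may have shed the plasmid on roots, or may colonise poorly and catch up during infection.

To measure f, grow each isolate alone for about 20 unselected generations, plate without antibiotic, and patch about 100 colonies onto antibiotic. For isolates with falling root counts, also patch colonies recovered nonselectively from singly inoculated roots. The culture value is no substitute for f on roots.

Where f stays near one, enter the ordinary slope in the model. Otherwise treat C as a minimum, try measuring N with a validated chromosomal marker, and enter ln(N₂/N₁)/t.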